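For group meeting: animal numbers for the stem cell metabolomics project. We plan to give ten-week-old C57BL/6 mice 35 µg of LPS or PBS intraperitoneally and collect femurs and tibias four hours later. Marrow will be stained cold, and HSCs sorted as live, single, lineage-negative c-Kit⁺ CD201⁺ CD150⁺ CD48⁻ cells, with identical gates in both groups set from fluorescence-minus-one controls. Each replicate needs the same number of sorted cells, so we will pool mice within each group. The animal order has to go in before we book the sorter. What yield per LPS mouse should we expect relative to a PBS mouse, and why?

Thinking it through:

Four hours is too short for HSCs to divide, and I would not expect death or mobilization to remove most of them that quickly. The true number in the marrow should therefore be broadly similar between groups. Your yield, though, depends on those cells still displaying markers chosen in resting mice.

The familiar problem after LPS is Sca-1 induction, which you have avoided. CD150 and CD48 should be reasonably serviceable this early, and although c-Kit can dim, a generous gate should accommodate that. CD201 worries me more. It is often used as the dependable substitute for Sca-1, but it is the endothelial protein C receptor, which ADAM17 cleaves from the surface in response to inflammatory signals. Inflammation can also reduce its transcription. Shedding is fast, and 35 µg of LPS will produce a strong cytokine surge well before your harvest. Even if the marker looks reliable days into a challenge, it need not be at four hours.

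Would your controls protect you? Cold staining limits shedding on the bench but cannot restore receptor lost in the mouse. Fluorescence-minus-one controls define background, so identical gates would simply exclude HSCs that had turned dim. Pooling more animals would restore the cell count, but you could then be comparing a selected CD201-retaining minority with the whole control population.

I would expect substantially fewer sorted cells per LPS mouse, plausibly severalfold fewer, mainly because HSCs lose surface CD201. I am fairly confident of the direction but not the size, so do not order on an assumption of equal yields. First run about three mice per group on an analyzer, counting lineage-negative c-Kit⁺ CD150⁺ CD48⁻ cells with and without the CD201 requirement. If the loss is confined to CD201, drop that requirement in both groups, accepting lower purity, and size the main order from those counts.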